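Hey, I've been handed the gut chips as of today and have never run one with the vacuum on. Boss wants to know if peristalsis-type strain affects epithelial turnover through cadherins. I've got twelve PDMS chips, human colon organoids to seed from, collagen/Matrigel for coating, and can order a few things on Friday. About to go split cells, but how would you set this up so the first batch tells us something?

I'd use batch one to ask whether strain changes turnover, and stain for E-cadherin along the way. Seed eight chips, four stretched and four static with identical flow, leaving one for practice and three spare.

- Run the practice chip overnight with flow and vacuum first, checking for leaks and measuring strain from pore spacing.
- Activate the PDMS, coat, and seed organoid fragments at roughly 8 million cells/mL, with 10 µM Y-27632 for the first two days only, since it alters junction tension.
- Start flow at 30 to 60 µL/hour the next day. Warm and degas the medium, because bubbles strip monolayers.
- Once confluent, stretch at 0.15 Hz, using 2% for a day, then 10% for three days. Drop to 5% if cells peel.
- Count shed cells in the effluent daily, and finish with 10 µM EdU for two hours. Stain for EdU, cleaved caspase-3 and E-cadherin, comparing per chip.

On Friday, order the EdU kit, both antibodies, one against phospho-FAK Tyr925 and, unless you have plasma treatment or an activator already, sulfo-SANPAH. Start expanding organoids now, as they're the likely bottleneck.

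More EdU and more shedding at steady density would suggest faster turnover. Unchanged EdU wouldn't rule out cadherins, since strain can also activate growth-promoting focal adhesion kinase (FAK) and mask inhibition from junctions. That may not hold in colon cells, so check basal phospho-FAK in a segment of each chip.

Testing cadherin dependence then takes a second batch, crossing strain with an E-cadherin blocking antibody or control IgG, titrated to keep the sheet intact. If strain raised phospho-FAK, run that comparison with a FAK inhibitor present before and throughout strain, static chips included, alongside vehicle controls.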